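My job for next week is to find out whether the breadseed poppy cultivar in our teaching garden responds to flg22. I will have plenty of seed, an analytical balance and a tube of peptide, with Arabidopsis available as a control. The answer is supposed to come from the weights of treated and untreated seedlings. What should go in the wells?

Most people would borrow the Arabidopsis recipe, with 1% sucrose and a medium change. That hides the response of most poppy cultivars even while Arabidopsis works. I need sucrose-free MS with vitamins, left unchanged for 5–7 days, with 5 µM flg22 or water.

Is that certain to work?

It reliably leaves responsive poppy about a quarter lighter, but I cannot promise that ours is responsive. A negative would still need a reactive oxygen check on adult leaf discs. Which change matters is unknown, so I will drop both the sugar and the refreshing.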